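A mouse with a compressed spinal cord takes short steps with its feet wide apart. That looks like weakness, yet a group that walks this way can outperform another in swimming. Greater sensitivity to pain probably makes the animals guard their paws.

A person searching a screen gradually learns to ignore the spot where distractions usually appear. Easily distracted people have more to suppress, so they tend to earn higher learning scores. Both measures can single out individuals for a trait that nobody meant to measure.

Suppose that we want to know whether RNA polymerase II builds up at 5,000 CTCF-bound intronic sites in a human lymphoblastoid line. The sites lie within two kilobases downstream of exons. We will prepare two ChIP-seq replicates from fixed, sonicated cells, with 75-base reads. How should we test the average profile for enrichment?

Choosing sites by a bound protein also chooses a kind of chromatin, and a trait that comes along with group membership can create a difference by itself.

| Reading | Intended property | Other contributor |
|---|---|---|
| Gait | Motor capacity | Probably pain |
| Suppression score | Learning | Distractibility |
| ChIP reads | Occupancy | DNA yield, probably through accessibility |

Extra yield would make polymerase seem to pause. Input chromatin alone can rise two- to threefold at such sites, and neither mappability correction nor flat IgG and control profiles exclude this. Unlike pain, the contribution can be measured in the same units as the signal and divided out.

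- Sequence input from the same cells, with the same protocol and similar depth.
- Pair each site with an unbound position in the same transcript, equally far from a splice site.
- Plot ChIP and input for both sets, and test whether their ratios differ in each bin.
- If the CTCF ratio is higher, inspect input for a dip, then confirm by an independent assay before claiming occupancy.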